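A microbiologist would naturally assume that a drug which fails the standard plate test is inactive. Yet I read that a blocker of unsaturated fatty acid synthesis can miss Cryptococcus in room air and inhibit it at tissue levels of carbon dioxide, perhaps because the fungal membrane changes.

My other reading was on DNA mismatch repair. A mutant protein that fails in cells can pass a test-tube assay until the salt is raised a little, possibly because low salt steadies its weakened contacts. Both weaknesses stay hidden while conditions are kind.

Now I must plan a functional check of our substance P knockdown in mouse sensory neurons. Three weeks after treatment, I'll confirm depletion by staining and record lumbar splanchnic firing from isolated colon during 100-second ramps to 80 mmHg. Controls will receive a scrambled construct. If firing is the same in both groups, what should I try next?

I too would be looking for a deficit under just one condition, which might never expose it. My ramp corresponds to room air or low salt, and the knockdown to the drug or mutation. I could wrongly decide that the remaining peptide suffices, and waste months on stronger constructs.

Brief ramps have no detectable substance P component to lose, probably because they allow too little time for release. So I'll try prolonged distension next: two reference ramps to 40 mmHg at 1 mL/h, then one to 120 mmHg lasting about ten minutes. I'll normalise to the second reference, checking that raw reference responses match between groups. In control colons, 10 µM aprepitant, which blocks the peptide's receptor, should remove about a third of the response. An effective knockdown should lower firing by up to about that much, and leave aprepitant less to remove.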